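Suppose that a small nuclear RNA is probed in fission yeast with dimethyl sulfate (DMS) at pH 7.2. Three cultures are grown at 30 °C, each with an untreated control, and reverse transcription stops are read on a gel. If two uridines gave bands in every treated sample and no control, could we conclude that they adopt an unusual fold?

Spontaneous pausing by the enzyme is the obvious worry, but that would show in the controls too. The weaker link is inferring shape from reactivity while taking chemical identity from a sequence. Cells alter residues in ways that sequencing misses, so unexpected chemistry can pass for unexpected geometry.

Here either U could be pseudouridine, and we would be inventing a fold to explain it. That base appears to react more readily with DMS in human RNA. Laboratories disagree, however, and in yeast it is only a suspicion to be checked.

Keep both bands in the profile as possible pseudouridines. Treat about 30 micrograms of RNA unexposed to DMS with the carbodiimide CMCT, then incubate at pH 10.4 for four hours at 37 °C to strip ordinary G and U. Map the remaining stops beside a control lacking CMCT. A positive site is probably an accessible pseudouridine, while a negative one leaves an unusual environment plausible.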